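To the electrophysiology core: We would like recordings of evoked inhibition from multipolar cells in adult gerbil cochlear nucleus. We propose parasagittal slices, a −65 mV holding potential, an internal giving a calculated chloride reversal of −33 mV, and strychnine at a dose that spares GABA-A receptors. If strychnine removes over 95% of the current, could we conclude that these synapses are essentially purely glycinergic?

Thanks for the outline. Reviewers usually ask whether strychnine also blocked the GABA response, but your dose covers that.

Our concern is that both contributors must show themselves under the same fixed condition. When that condition suits only one, the other's weak showing gets mistaken for its nature. Lung cells derived from stem cells suffer this when grown with the fibroblasts that donor cells need: they lose identity markers and seem a poorer match than they are.

Your fixed condition is −65 mV. Channels whose current reverses there pass almost nothing even when wide open, so you could declare an existing GABA input absent. Despite dialysis, GABA-A responses in this nucleus can reverse about 30 mV negative to the calculated figure, with glycine responses reversing 10–15 mV higher and remaining visible. The explanation is unsettled and other groups' results are mixed, so you should check whether gerbil cells do this.

Please request both current-voltage relations for every cell. We would use caesium with QX-314 and 800 ms steps from −105 to +15 mV, stimulating 600 ms in, then repeat in strychnine and with gabazine added. After correcting the voltages and subtracting to isolate glycine, we would compare slopes at −60 mV. Call the recorded input essentially glycinergic only if the gabazine-sensitive slope conductance is negligible too.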